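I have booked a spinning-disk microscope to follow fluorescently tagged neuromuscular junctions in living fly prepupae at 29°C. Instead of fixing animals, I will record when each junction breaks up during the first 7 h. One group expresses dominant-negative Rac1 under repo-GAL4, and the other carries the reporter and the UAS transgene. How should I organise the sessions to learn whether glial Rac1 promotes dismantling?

Mount a third group from the first session onward, carrying repo-GAL4 and the reporter without the Rac1 transgene. This driver can by itself keep half or more of junctions intact through 7 h, which your movies would wrongly attribute to Rac1. Match rearing, temperature and illumination. At each time point, subtract the higher control's intact fraction from the experimental intact fraction. The evidence for this background is slim, so let your own recordings establish its size. Should it prove large, backcross or swap the driver before booking more sessions.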